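Biological parts often hold several jobs, so breaking one on purpose can break another by accident. Malaria researchers delete map2 to make male parasites sterile, expecting nothing else to change. Yet the genetic label tracking that deletion, steady in blood, loses ground in mosquitoes. Possibly the gene also matters after fertilisation.

Or consider ThsA, a bacterial defence enzyme that can be expressed in leaves. Damage its signal pocket to make a quiet control, and it can start consuming an essential metabolite unprompted. The sensor may also have been its safety catch.

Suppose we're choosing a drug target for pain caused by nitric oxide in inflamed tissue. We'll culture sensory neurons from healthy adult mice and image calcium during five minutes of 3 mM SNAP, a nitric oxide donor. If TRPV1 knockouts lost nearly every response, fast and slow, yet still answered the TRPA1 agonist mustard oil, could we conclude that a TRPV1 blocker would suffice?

We'd be equating a protein's absence with the loss of one activity, when anything it supports may fail too. As with map2, a second role could be hiding here, namely keeping TRPA1 responsive. Whereas ThsA gains activity, we'd lose extra signal, and so oversell the blocker.

Deleting TRPV1 can all but remove TRPA1's slow SNAP response, while acute blockade leaves most of it and strong mustard oil still works. That rests on little evidence, and other labs, using lidocaine or hemin, see no collapse. So test it yourselves, measuring how strongly cells respond as well as how many. Block TRPV1 in wildtype cells with 1 µM BCTC, three minutes ahead. Sensitise knockouts for ten minutes with 100 µM forskolin and 50 µM m-3M3FBS. If slow responses survive the first treatment and return with the second, keep both channels on your target list.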